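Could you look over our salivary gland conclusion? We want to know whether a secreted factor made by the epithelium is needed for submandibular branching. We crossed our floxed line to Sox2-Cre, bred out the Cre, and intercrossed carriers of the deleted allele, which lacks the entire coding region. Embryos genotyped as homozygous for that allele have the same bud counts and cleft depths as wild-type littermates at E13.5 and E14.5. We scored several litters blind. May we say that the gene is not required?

Yes, you may say so for the stages and traits you scored.

A normal organ is hard to interpret when Cre has to remove the gene within the tissue. Even an early driver may leave cells that keep secreting the factor, concealing a defect that a later driver uncovers. How often this happens varies among labs, so check deletion directly if you move to a tissue-specific cross.

Your embryos, though, inherited a deleted allele from each parent. Every cell has lacked the gene since fertilization, and another driver could remove nothing further.

Proceed with the ordinary analysis. Average the two glands from each embryo, compare genotypes within each stage while accounting for litter, and give the differences with confidence intervals. Include the genotyping and the fraction of embryos with abnormal glands.

Then write, "The gene is dispensable for submandibular bud number and cleft depth at E13.5 and E14.5." A paralog might be compensating, which a double mutant could test, but your present statement holds either way.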